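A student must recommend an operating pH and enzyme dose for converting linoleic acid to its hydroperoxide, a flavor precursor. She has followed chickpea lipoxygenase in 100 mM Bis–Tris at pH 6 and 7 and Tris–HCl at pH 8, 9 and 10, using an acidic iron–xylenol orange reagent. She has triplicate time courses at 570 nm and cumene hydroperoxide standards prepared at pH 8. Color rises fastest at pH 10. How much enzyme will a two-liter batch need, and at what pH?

**1. Can she size the batch from the data in hand?**

No. In this ferrous oxidation–xylenol orange (FOX) assay, the signal per micromole changes with the sample's buffer and pH, even though the reagent is strongly acidic. Tris at pH 10 can give roughly double the response of Tris at pH 8. She could therefore choose the wrong pH and misjudge the dose. Triplicates and straight time courses offer no protection, because every point in a condition shares the bias.

**2. What should she measure next?**

Above all, she needs five calibrations, each with standards and a blank in the same buffer batch, concentration and pH as the corresponding reaction. She should keep avoiding phosphate, which binds iron.

She prepares fresh reagent with 2.0 mM ferrous sulfate, 0.29 mM xylenol orange and 440 mM perchloric acid in 9:1 methanol/water. This is linear to around 100 µM. Using 110 mM acid improves sensitivity severalfold, but lowers that ceiling to roughly 20–35 µM and still requires separate curves.

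Repeating the reactions, she adds 150 µL of reagent to 30 µL of each sample, standard and no-enzyme control, waits 15 minutes at room temperature, and reads at 570 nm. She fits each linear region and calculates:

Concentration = (sample absorbance − control absorbance) / matching slope.

**3. How does she reach a dose she can trust?**

Cumene standards understate linoleic hydroperoxide by about a fifth, so she measures both under her conditions and multiplies by (cumene slope / product slope). Buffer effects are documented only thinly, and with cumene hydroperoxide, so she also confirms that a known amount of real product reads correctly in all five buffers. Ultraviolet-transparent buffers allow a cross-check at 234 nm (ε = 25,000 M⁻¹ cm⁻¹), although agreement is established only at pH 6.

She then chooses the pH from the corrected rates. Her starting dose in milligrams is the required µmol/min divided by the corrected activity in µmol/min/mg.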